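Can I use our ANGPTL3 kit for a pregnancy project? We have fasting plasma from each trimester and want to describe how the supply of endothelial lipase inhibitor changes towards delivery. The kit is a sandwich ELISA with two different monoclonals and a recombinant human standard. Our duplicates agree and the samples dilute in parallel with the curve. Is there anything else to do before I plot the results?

Best answer: Yes, measure trimers separately. Inhibition requires trimers, and your standard is mostly trimeric, but circulating ANGPTL3 appears to be mainly inactive full-length monomer. Your kit counts both, probably overstating the inhibitor more than twofold. That picture comes from limited serum data, so check it in pregnancy plasma.

Split one N-terminal monoclonal, biotinylating half for capture and labelling half for detection. A monomer cannot bind both. Then size-fractionate pooled plasma and look for a single early peak, which should grow with added wild-type trimer but hardly respond to a monomeric mutant such as L124A.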